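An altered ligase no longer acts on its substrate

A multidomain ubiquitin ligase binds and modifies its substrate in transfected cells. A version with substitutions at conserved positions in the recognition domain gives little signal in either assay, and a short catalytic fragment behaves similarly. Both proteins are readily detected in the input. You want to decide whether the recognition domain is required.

Delete only the recognition domain, including every tandem copy, and retain the adjoining linker before drawing a conclusion. Neither existing construct isolates the domain's contribution. A mutated domain can impair the protein attached to it, and a short fragment may have lost linker sequences needed for binding.

Place the cut at the annotated or predicted edge of the fold. Express the construct at a level comparable to wild type, with empty vector and an inactive RING as background controls. Assay co-precipitation, and separately blot a tagged-ubiquitin pull-down for the substrate.

If activity returns, the domain is dispensable for this substrate under these conditions. Accept that result over the point mutant, even if the isolated domain binds substrate.

If activity remains absent, the answer is still open. Move the boundary and examine folding or self-ubiquitylation before claiming a requirement.

Use validated surface substitutions when the domain is structurally integral or you are asking about a single pocket. This artifact has limited documentation and an unproven mechanism, so let the side-by-side comparison establish whether it affects your protein.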